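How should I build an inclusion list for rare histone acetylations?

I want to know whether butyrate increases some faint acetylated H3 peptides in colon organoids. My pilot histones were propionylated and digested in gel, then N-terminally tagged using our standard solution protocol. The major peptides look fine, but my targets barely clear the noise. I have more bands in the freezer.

Fix the tagging before building the list. The standard phenyl isocyanate (PIC) recipe, 1% for 60 minutes, under-labels gel extracts, so your targets are probably split between tagged and untagged peaks. A longer reaction alone may not cure that.

For the remaining bands, work in a fume hood and add 3 µl of fresh 5% (v/v) PIC in acetonitrile per 10 µl of peptides at pH 8.5. Incubate for 90 minutes at 37 °C. The gain is uncertain, so check a spare band with PIC as a variable modification, then choose your targets.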